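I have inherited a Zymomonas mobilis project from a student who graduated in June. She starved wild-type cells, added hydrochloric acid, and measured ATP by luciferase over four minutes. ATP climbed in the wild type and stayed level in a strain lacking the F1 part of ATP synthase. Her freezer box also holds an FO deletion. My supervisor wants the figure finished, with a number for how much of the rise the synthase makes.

Subtracting her mutant trace would give the synthase everything, but I don't know that those cells could make ATP at all. A starved F1 deletion can also lose substrate-level ATP production. An FO deletion can keep that capacity and still gain ATP after acid, so the subtraction could overstate the answer by that whole residual. Above all, I need both deletions and a glucose pulse for every strain, since glucose yields ATP without the synthase.

1. I'll confirm that neither mutant retains a wild-type allele, because Zymomonas is polyploid. All three strains will grow near pH 6 with matched aeration, as the mutants need oxygen and tolerate acid poorly.
2. I'll starve them for about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate.
3. I'll move each batch into 10 mM phosphate and split it among HCl titrated for a 3.5-unit drop, a mock addition, and 5 mM glucose.
4. I'll report ATP per biomass alongside fold changes and calculate R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.
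5. I'll read the glucose results first. A mutant far below wild type cannot be my background, however flat its acid trace.
6. For a mutant that responds normally, R(wild type) − R(mutant) after acid provisionally estimates the ATP requiring intact synthase. I'll label its own rise unexplained. If both fail, the figure gets no number.

As a cross-check, I'll assay ATP hydrolysis in washed membranes, including wild type given 100 µM DCCD for 30 minutes. The FO deletion may retain active F1, though hydrolysis would not prove synthesis.

For now, the legend can say only that the rise is consistent with synthase activity and that general metabolic impairment of the mutant has not been excluded.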